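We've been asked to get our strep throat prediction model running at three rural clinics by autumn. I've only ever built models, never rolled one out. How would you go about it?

I'd run it silently at all three clinics first, then go live at one and add the others a few weeks apart. Keep the tool simple, ideally a form in the existing record system or an offline calculator that takes under a minute.

Spend the first month visiting the clinics and watching sore throat consultations. Find out who would enter the data, whether your inputs are recorded the same way, and how long swab results take. Recruit a lead clinician at each site and agree what the score changes. A sensible start is no testing at low risk and a rapid test otherwise, with backup culture for negative children where guidelines advise it. Exclude children under three, ages your training data didn't cover, and anyone with airway or abscess warning signs. Ask about rheumatic fever, because high local risk calls for much lower thresholds. Start ethics, privacy and medical device enquiries now, as approvals often take longest.

Next, freeze the model and run it for eight to twelve weeks with predictions hidden, swabbing every eligible patient so that you can see what it misses. Aim for about 100 positives across the sites, or 400 patients at 25% prevalence. Summer is quiet for strep, so start early and use old records where they're complete. Check calibration, missed cases and likely antibiotic use against Centor, McIsaac or FeverPAIN, with pass criteria agreed beforehand. If risks are consistently too high or low, update the intercept. Base that on swab results and recheck in winter, since estimating prevalence from the model's scores alone can mistake other differences between clinics for more or less strep.

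Before launch, put 20 known cases through the real interface, including some with missing values. Give staff half an hour of training, especially on scoring tonsils and nodes consistently, plus a paper fallback. Log inputs, model version and overrides, review them weekly at first, and name someone who can switch it off. Keep swabbing a sample of low-risk patients.

If numbers or approvals fall short by autumn, or your model doesn't beat the established score, launch with that score and keep yours running silently through winter.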